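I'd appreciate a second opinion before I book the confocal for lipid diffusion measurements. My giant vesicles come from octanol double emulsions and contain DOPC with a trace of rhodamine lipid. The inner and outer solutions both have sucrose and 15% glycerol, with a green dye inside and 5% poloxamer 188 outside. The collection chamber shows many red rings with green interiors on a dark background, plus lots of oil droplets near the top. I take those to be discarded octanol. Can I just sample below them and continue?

Yes, go ahead. Every vesicle that finishes forming sheds its octanol, which floats, so a good preparation produces plenty of free oil.

That reading can mislead when glycerol is left out, because 5% poloxamer may then tear vesicles open as the oil detaches. The signs are dye throughout the chamber and hardly any filled rings. It happens in some labs and not in others, for unclear reasons, which is why people using those recipes should test a small batch before trying 0.1% w/v. Your solutions contain glycerol, and your green interiors against a dark field already show that the dye is staying in. Leave the surfactant at 5%.

Draw gently from beneath the floating oil with a wide-bore tip, and transfer the sample to a passivated chamber containing solution of matched osmolarity. Take a quick two-color image on the day to check that the vesicles survived handling. Then choose stationary, filled ones with an even rim and no oil cap, and measure diffusion as planned.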